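Resistance testing and genomics of clubroot (*Plasmodiophora brassicae*) call for uniform isolates from mixed galls. Assuming that only a single spore can give one greatly overestimates the diversity of isolates raised from a whole host cell. With fresh canola galls, one cell's spores usually yield an isolate with about 1% mixed SNP calls or less, even when the parent exceeds 90%. Expect roughly nine in ten attempts to establish, whereas single-spore inoculations can fail most of the time.

One genotype probably dominates each cell, although a bottleneck during seedling infection could also produce this purity. The reliable establishment probably comes from the dose, roughly 1,000–9,000 spores per cell.

To choose a method, take one gall that is mixed at two or more SNP markers and inoculate about ten pots each with single cells, matched numbers of bulk spores, and single spores. Count infected pots and genotype the galls. If the bulk dose gives equally uniform isolates, dilution may suffice.

Single cells are the first thing to try, and one way to prepare them follows. Harvest galls from susceptible canola about five weeks after inoculation, when spores are mature but decay has not begun, and reserve tissue for parental DNA. Digest chopped tissue in 4 mL of protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes in darkness at 22–23°C and 40 rpm. Under a microscope, pick intact, individual spore-filled cells and pass each through fresh water drops until no free spores are visible. Vortex each in 100 µL of water with 40 small beads at low speed for 12 minutes. Apply the suspension to three six-day-old susceptible seedlings in one pot, and harvest after five weeks.

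An occasional isolate stays mixed, so screen each with markers that show both alleles in the parent. One way to confirm purity is to sequence purified spores to about 40×, using filters that retain mixed calls, and accept about 1% mixed calls or less among called SNPs. Isolates from one gall can differ in race, so use several for resistance testing.

This near purity holds for Alberta strains in fresh, chamber-grown canola galls, and Saskatchewan strains also establish reliably. Propagate frozen, decayed or field-collected material into fresh galls first, and run the comparison before scaling up with other hosts or regions. Single spores remain the right choice when descent from one spore is itself required, though those isolates can also be mixed and need screening. Otherwise, start with washed single cells, keep those isolates that pass the purity check, and re-isolate the rest.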